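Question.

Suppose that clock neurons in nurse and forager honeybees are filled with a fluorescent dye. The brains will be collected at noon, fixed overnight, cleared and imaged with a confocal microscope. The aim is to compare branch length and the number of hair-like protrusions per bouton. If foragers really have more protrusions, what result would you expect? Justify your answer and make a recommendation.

Model answer. The design measures sturdy and very fine structures after a single preservation step. Such a step can spare the first while erasing the second, probably because narrow membrane extensions are hard to stabilise. Here the branches may look excellent while protrusions are undercounted, so the foragers' excess could shrink or vanish.

That outcome is a suspicion in bees. In adult Drosophila, however, s-LNv boutons are known to lose their numerous filopodia on fixation despite well-preserved arbors, and counts should come from fresh, unfixed brains. I would image dye-filled bee terminals promptly in saline, at one temperature because temperature may influence remodelling. I would then process the brains and recount the same terminals. The ratio of fixed to live counts, calculated separately for nurses and foragers, should show whether processing can be trusted. Until then, I would rely on live counts.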